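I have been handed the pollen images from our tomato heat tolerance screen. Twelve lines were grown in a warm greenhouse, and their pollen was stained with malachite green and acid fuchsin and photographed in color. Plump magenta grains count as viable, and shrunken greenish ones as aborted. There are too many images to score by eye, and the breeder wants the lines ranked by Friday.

Ordinarily I would count all grains in the red channel and viable ones in green, with one minimum area small enough for aborted grains. But that also admits the little stained blobs, probably expelled cytoplasm, that viable grains carry in some genotypes. They show only in green, so one per five viable grains would lift a true 50% to 60%. A line could look heat tolerant on every slide for that reason alone.

So I need two minimums. I will look for blobs in every line and measure some hand-classified objects. The red minimum goes below the smallest aborted grain. The green minimum goes just below the smallest viable grain of any line, which costs me no aborted grains because red counts them. Then I will sum about 1,000 grains per sample and calculate 100 × green / red.

This approach comes from grapevine, and I don't know whether our tomatoes make blobs, so I will check overlays and hand counts line by line. Wherever blobs are as large as viable grains, I will score by eye.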